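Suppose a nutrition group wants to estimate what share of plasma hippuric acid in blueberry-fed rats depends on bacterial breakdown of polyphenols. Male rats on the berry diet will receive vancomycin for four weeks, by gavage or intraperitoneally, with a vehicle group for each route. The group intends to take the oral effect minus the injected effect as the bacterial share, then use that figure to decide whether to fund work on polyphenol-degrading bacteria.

**1. How could this calculation mislead the funding decision?**

It assumes that injection leaves gut bacteria alone. Yet repeated intraperitoneal vancomycin lowers plasma hippuric acid and secondary bile acids in male rats, partly mimicking oral treatment. Whether bacteria or host tissues are responsible is unresolved. If bacteria are, subtraction would make their role in berry metabolism look too small.

**2. What should be measured before calculating the share?**

Collect feces from injected rats and their vehicle controls before treatment and near day 7. Assay vancomycin, preferably with fecal bile acids or 16S sequencing. If the drug is present or the bacterial measures move, try a different route and test it identically. If both are clear, accept the baseline provisionally, test again at week four, and examine host explanations, including kidney injury markers.

**3. What should the group present if feces cannot be analyzed?**

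It should present gavaged drug versus gavaged vehicle and injected drug versus injected vehicle as separate results, and leave the subtracted bacterial share out of the funding case.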